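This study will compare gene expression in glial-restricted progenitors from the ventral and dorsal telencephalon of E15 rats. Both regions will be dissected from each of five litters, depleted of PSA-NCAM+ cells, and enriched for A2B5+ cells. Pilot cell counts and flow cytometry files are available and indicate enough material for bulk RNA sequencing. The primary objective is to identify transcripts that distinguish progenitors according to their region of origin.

**Starting composition.** We will stain each isolate for βIII-tubulin and estimate progenitor yield as total cells multiplied by the negative fraction. Postmitotic neurons share the selected phenotype and may constitute three-quarters or more of dorsal isolates. Further selection cannot exclude them, so a fresh comparison could mistake differences in neuron content for regional regulation.

**Neuron removal.** Both regions will spend seven days at 37°C on fibronectin/laminin in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF. We will passage twice and discard unattached cells, because neurons adhere and survive poorly under these conditions.

**Acceptance.** Sister cultures must contain no βIII-tubulin+ cells among 300, which bounds contamination at about 1% with 95% confidence. Any additional passage will apply to all samples. Parallel differentiation must yield astrocytes and oligodendrocytes without neurons.

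**Inference.** Counts will be modeled by region, with litter as a blocking factor. Conclusions will concern culture-expanded cells, whose transcriptome stability is untested. Because support for the procedure is limited, we will report neuron counts before and after culture for every sample.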